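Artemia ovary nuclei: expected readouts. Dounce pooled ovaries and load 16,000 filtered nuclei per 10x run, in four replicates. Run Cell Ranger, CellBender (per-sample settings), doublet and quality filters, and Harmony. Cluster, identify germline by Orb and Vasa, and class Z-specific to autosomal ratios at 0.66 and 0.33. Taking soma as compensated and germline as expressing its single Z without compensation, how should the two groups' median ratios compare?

Artemia females are ZW, so your assumptions give one Z against two autosomal sets, with a ratio near 1 when compensated and near 0.5 when not. The question is whether a workflow developed largely on mammalian tissue preserves that contrast in a crustacean ovary.

The ratio relies on relative copy number being the same across nuclei. Ovaries contain replicated meiotic nuclei and may contain polyploid nurse cells, but copying the whole genome multiplies Z and autosomes together. Only substantial selective under-replication or amplification would shift the expectation, and nothing here suggests that.

Background correction relies on empty droplets representing the contamination in occupied ones. Douncing ovaries releases abundant oocyte RNA, but that should enter both kinds of droplet, so CellBender has a suitable reference. Any residue would pull the groups towards each other. To lift a germline ratio of 0.5 above 0.66, roughly a third of its remaining counts would have to come from fully compensated material. That is unlikely after correction and doublet filtering, especially as some of the background is itself germline RNA. Harmony changes only the embedding, so it cannot flatten the ratios.

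The cutoffs also rely on adequate counts, and the Z-specific region supplies only a small share of each library. With, say, ten Z counts in a nucleus, sampling noise is roughly 30%, enough to put a sizeable minority in the wrong class. It barely moves a group median, provided you average over fixed gene sets with zeros included.

You should expect the germline median to be about half the somatic one, roughly 0.5 against 1.0, with residual background perhaps narrowing the gap slightly. The somatic median should lie above 0.66 and the germline median between 0.33 and 0.66. Some germline nuclei will fall below 0.33 by chance, so that tail alone would not demonstrate Z repression.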